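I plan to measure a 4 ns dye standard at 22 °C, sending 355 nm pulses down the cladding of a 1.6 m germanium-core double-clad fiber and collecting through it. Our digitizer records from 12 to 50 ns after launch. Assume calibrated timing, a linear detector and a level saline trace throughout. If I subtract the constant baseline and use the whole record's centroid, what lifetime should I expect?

Your excitation and signal share a material that fluoresces, and background that changes during a measurement is easily credited to the sample. Bacteria that lighten a colored broth, for example, can hide their own growth from an absorbance reading.

For that to happen, though, the changing background must fall within the data analyzed. Your kind of fiber glows mainly at the launch end, producing an early burst that drags the lifetime down if included. Sample light arrives a round trip later, about 16 ns for your length, which lets timing separate the two despite their overlapping spectra.

Your record begins at 12 ns, and the level saline trace means that the burst is already over. Expect about 4 ns, and use the whole record as planned.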